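Cutting a membrane protein's tail flush with the last transmembrane helix can remove the basic residue flanking the helix, and that single loss can make a working trafficking motif look inactive. When mapping signals, it is common to make such a cut and append a candidate motif. Retention in the endoplasmic reticulum (ER) is then taken to mean that the motif is inactive or the deleted domain indispensable. That inference is unsafe.

Restore the residue, with and without the motif, before drawing either conclusion. Compare four constructs: the bare truncation, the motif alone, a short native stub containing the basic residue, and the basic residue followed by the motif. In wild-type mouse rods, tailless rhodopsin needs both the lysine and its targeting motif to reach the outer segment. Expect partial rescue, with roughly a third of the protein arriving.

A workable setup is to put a small tag on the opposite terminus and image the fraction of signal at the destination, alongside full-length, untargeted and ER-resident references. Repeat the key constructs and references in cells lacking the endogenous protein, because targeting in wild-type cells does not establish that a construct is sufficient on its own. In rhodopsin-knockout rods, the lysine-plus-motif construct stays mostly in the cell body.

Basic residues on the cytoplasmic side of a helix help set its topology, so one possible explanation is that losing the lysine leaves the helix poorly seated. Alternatively, the lysine may provide spacing or context that lets trafficking machinery bind the motif. Restoring the native residue works under either explanation. For a different protein, compare basic residue plus motif with alanine plus motif. If only the first rescues, keep the basic residue; if both do, optimize spacing; if neither does, restore larger elements.

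Those larger elements still matter. In mouse rods, truncated rhodopsin that keeps helix 8, the short helix after the last membrane span, leaves the ER without the motif. In a truncation ending just after that helix, mutating its conserved phenylalanine-arginine pair causes retention even with both lysine and motif present.

The single-residue rescue is established for N-terminally FLAG-tagged rhodopsin lacking its last 38 residues in wild-type mouse rods. Other proteins, motifs and cultured cells are untested, so treat a missing flanking residue there as a possible confound. By default, keep the native basic residue when you truncate, and test it with and without the motif before blaming the motif or the missing domain.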